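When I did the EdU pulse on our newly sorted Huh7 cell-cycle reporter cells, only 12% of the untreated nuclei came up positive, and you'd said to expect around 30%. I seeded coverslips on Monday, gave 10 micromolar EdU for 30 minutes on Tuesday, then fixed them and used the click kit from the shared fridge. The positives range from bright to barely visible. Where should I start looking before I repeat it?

Start with the cells. My best bet is that they were still recovering from sorting and Monday's plating. Bright positives show that the click reaction worked at least in places, and some faint ones are normal because cells enter or leave S phase during the pulse.

First look at the coverslips you already have. If your reporter includes Geminin and its signal survived, few Geminin-positive nuclei would support slow cycling, whereas plenty of them, mostly without EdU, would suggest weak labeling. Copper can quench fluorescent proteins, so check a live well if necessary. Also look for crowded patches, and recheck your threshold, ideally against a no-EdU control, since missing faint nuclei lowers the count.

The shared kit is my second suspect, especially the buffer additive, which oxidizes. Replace it if it's yellow or brown, dilute it fresh, and use the cocktail within 15 minutes.

For the repeat, seed reporter and parental cells side by side and allow 48 hours, aiming for 50 to 60% confluence. Keep 10 µM for 30 minutes in warm medium, and include a no-EdU coverslip. If both reach about 30%, carry on. If both stay low, try fresh EdU and another kit. If only the reporter cells are low, give them two more passages, then sort for dimmer expression if they still lag.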